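An outcome can stay at its maximum long after the thing driving it has begun to fall. In worms, phosphate groups loosen the nuclear lining as meiosis starts, letting detergent wash it away. Remove some attachment sites and it still washes away, possibly because the remaining phosphates suffice. Yet imaging shows that its protein no longer moves inward normally. The easily satisfied test misses a partial loss.

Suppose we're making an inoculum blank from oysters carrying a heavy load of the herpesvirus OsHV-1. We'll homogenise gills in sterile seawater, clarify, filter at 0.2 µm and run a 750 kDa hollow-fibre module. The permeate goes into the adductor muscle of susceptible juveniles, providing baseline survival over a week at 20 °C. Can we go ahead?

Ask how much must remain to produce the entire effect. If very little will do, substantial removal looks like none. Escaped virus would be our residual phosphate, and death our detergent test. The baseline could then match the infected group, suggesting that removing virus makes no difference.

As it happens, these fibres can let through roughly 5% of OsHV-1, although its diameter says they shouldn't. This includes infectious particles, and can kill about as effectively as the full dose, probably by saturating mortality.

Begin instead with 500 kDa, the widest cutoff known to yield a nonlethal permeate. Support is slim and concerns prefiltered material, so measure your remaining dose by qPCR, then test survival beside feed and seawater. If the permeate still kills, refilter or go tighter.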